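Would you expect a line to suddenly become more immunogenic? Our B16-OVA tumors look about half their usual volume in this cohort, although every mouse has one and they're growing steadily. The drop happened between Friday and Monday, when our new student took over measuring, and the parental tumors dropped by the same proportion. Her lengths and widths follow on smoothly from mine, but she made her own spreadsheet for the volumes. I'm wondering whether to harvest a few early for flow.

This is almost certainly the spreadsheet, so I wouldn't harvest early. Her lengths and widths follow on from yours, which means the tumors haven't shrunk, and a change in OVA immunogenicity wouldn't halve the parental tumors over the same weekend.

Put one of your Friday measurements into both sheets. With the usual formula, length × width² / 2, a 10 by 8 mm tumor should give 320 mm³. If hers gives about 160, she has probably halved twice, or applied both 0.5 and π/6. If yours gives 640, your sheet omits the half and hers is right. Try a round tumor and an elongated one too. A constant ratio points to the multiplier, while a ratio that changes with shape suggests that one sheet squares the length and the other the width. If the formulas match, check the cell references and that the longer dimension always goes in the length column.

Then recalculate the whole cohort from the raw measurements in one shared sheet with the formula locked, and the step should disappear. Do that today, because if her volumes are too low, some mice may be closer to their humane endpoint than they look. Recheck any randomization or dosing decisions based on those volumes, and keep your flow harvest on its planned date.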